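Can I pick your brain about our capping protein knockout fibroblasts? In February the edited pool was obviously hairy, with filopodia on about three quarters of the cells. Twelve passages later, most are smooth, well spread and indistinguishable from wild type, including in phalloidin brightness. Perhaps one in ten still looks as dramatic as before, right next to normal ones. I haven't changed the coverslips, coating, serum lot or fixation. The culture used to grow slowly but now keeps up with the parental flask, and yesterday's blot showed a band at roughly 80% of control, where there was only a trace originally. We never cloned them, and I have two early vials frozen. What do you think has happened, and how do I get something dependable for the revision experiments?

Cells that still make capping protein have almost certainly overgrown your knockouts. A few unedited or in-frame cells with a growth advantage would explain the returning band, the faster growth and the remaining hairy minority. Adaptation wouldn't readily explain the protein coming back.

I'd clone from the early stock:

- Thaw one vial, leave the other untouched, and freeze several more at the first split.
- Immediately sort single cells, or dilute to 0.5 cells per well, across three or four 96-well plates in 50% conditioned medium.
- Keep the small, slow colonies, allowing three to four weeks, since the first to fill their wells are the least likely to be knockouts.
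- Choose two or three by blot and sequencing rather than hairiness, bank them, and use each thaw for only about five passages. Re-expressing the missing subunit will give reviewers their specificity control.

If the deadline is close or the nulls won't clone, use the early pool within two or three passages, or edit fresh parental cells and assay about a week later, once the protein is gone. Blot alongside every experiment. I'd start this in parallel anyway, as three independent edits make convincing replicates.

Check the passage numbers behind any data collected since February, because the later experiments probably underestimate your effect.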